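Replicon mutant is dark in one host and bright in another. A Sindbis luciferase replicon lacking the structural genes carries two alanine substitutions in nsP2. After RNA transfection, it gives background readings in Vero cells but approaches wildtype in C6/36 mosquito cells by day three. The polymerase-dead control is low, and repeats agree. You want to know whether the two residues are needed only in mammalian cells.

Calling the residues dispensable in mosquito cells may credit the mutant with light made by wildtype RNA. Copying errors can restore the original sequence, which can take over within two or three days without spreading between cells. A dead polymerase cannot reveal this, and the same selection can recur in every repeat.

Sequence the RNA from the bright cells first.

1. Harvest at 4, 12, 24, 48 and 72 hours, and save some input transcript.
2. Treat with DNase, run RT-PCR across both codons and sequence. Include a reaction without reverse transcriptase.
3. At each changed base, divide the wildtype peak height by the summed heights. Fractions below about 10 to 20 percent may be invisible.
4. Confirm that RNA levels clearly exceed the dead control. Otherwise, sequence later samples or the negative strand.

A rising wildtype fraction means the mutation is costly in mosquito cells too. Repeat from a freshly verified clone, since contamination looks similar. Report tolerance only if the whole replicon sequence stays stable and early kinetics match wildtype.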